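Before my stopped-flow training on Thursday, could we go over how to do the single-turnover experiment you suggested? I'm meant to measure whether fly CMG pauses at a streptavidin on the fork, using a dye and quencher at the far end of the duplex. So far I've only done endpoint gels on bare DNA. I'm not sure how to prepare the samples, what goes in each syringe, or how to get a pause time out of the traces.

Preload CMG before adding streptavidin, which can otherwise reduce unwinding on short forks, probably by hindering loading. As starting conditions, incubate bare fork (10 nM) with 50 to 100 nM CMG and 0.1 mM ATPγS in your gel-assay buffer for two hours at 37°C, then add streptavidin (200 nM) for 10 minutes. That is syringe one.

Syringe two holds matching buffer with 10 mM Mg-ATP, 2 µM oligo-dT to capture free CMG, and 10 µM biotin. Mix equally at 30°C and record for 20 minutes initially, averaging at least three shots.

Normalise traces with and without streptavidin and subtract their half-rise times to estimate the pause. Lower amplitude instead suggests that some CMG never passes. Expect strong stalling with a leading-strand block, but little with a lagging-strand one.

Before Thursday, check by gel that adding trap before CMG abolishes unwinding, confirming single turnover. Also check that streptavidin shifts the fork fully and stays bound for 20 minutes at 30°C with free biotin and no CMG. It can fall off standard biotin-dT in duplex DNA, mimicking bypass. If so, use traptavidin or a PEG4 spacer.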